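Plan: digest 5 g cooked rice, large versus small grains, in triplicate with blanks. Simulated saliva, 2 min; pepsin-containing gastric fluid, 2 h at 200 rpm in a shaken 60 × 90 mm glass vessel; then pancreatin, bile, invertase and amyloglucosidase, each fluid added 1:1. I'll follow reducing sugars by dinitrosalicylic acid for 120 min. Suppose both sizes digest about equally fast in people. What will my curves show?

I start with what the enzymes can reach. Cooked rice starch is gelatinised and readily hydrolysed, but in an intact grain amylase has to work inwards from the surface. The early rate per gram should therefore depend on surface area per volume, and so mainly on grain thickness.

In a person, chewing breaks both sizes into broadly similar fragments, and the stomach softens and grinds them further before releasing mostly small particles. Much of the original size difference disappears. This plan has two minutes of saliva but no chewing, and I doubt that shaking can substitute. By my reckoning the gastric mixture is only about 20 mL, a shallow layer in which the grains will swirl with the liquid. That mixes well but hardly crushes anything, and pepsin loosens protein without dismantling the grain.

Would the surviving difference matter? If the large grains are 1.5 times as thick, the small ones have roughly 50% more surface per gram and could initially digest faster by a similar margin. Cracks from cooking would narrow that gap, but probably not close it. Grains differing mainly in length would separate much less.

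I also wonder about reducing sugars brought in with the enzyme preparations. The blanks cover that, and any remaining offset would affect both sizes alike, so it should not create a difference.

I expect the small grains to give a steeper curve and more sugar at intermediate times, with the large grains lagging and possibly still behind at 120 minutes. Both will probably digest more slowly than chewed rice. The gap would reflect the lack of mechanical breakdown in the vessel, despite equal rates in people. To mimic eating, I would mince both samples identically to roughly 2 mm or less during the saliva step, keeping a whole-grain pair for comparison. The minced curves should lie much closer together.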